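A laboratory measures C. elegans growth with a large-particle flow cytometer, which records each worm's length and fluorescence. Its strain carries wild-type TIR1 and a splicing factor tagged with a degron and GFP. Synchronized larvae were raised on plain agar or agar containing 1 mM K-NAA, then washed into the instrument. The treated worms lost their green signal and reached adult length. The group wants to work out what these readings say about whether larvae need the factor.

Start from how each reading arises. Auxin reaches a cell, TIR1 marks the tagged protein for destruction, and the protein settles at a level set by synthesis and removal. A larva arrests if that level is too low in the cells that need the protein, when they need it.

Length therefore depends on those critical cells, whereas fluorescence comes mostly from the brightest tissues. A dark worm can still hold enough protein to grow.

If all auxins acted alike, changing the compound would add nothing. However, IAA and K-NAA can give different phenotypes for one target, even arrest versus none. The cause is unknown, neither is consistently stronger, and GFP loss does not predict which will be. Since you cannot choose in advance, it follows that a negative needs both, tested separately.

1. Prepare 4 mM IAA plates, matched ethanol controls, 4 mM K-NAA plates and plain plates. A 400 mM IAA stock gives 1% ethanol. Use 4 mM because, at least with IAA, 1 mM can miss phenotypes.
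2. Put at least 100 synchronized animals on each condition, with separate plates for each day's harvest. Treat the TIR1-only parent identically to reveal toxicity.
3. Measure daily through day four to separate delay from arrest. Confirm stages under a microscope, and calculate percent arrest as 100 times arrested animals divided by animals scored.
4. Inspect adult gonads, since length can hide defects there.
5. Check GFP in several tissues after at least two hours of exposure.

Reproducible arrest on either auxin, with healthy controls, shows a requirement. Report "no requirement detected" only if both give normal development and verified depletion. Persistent or unmeasurable GFP leaves a negative inconclusive, and important negatives need a null allele. Few proteins have been compared, so only your own plates can tell you whether the auxins disagree for this one.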